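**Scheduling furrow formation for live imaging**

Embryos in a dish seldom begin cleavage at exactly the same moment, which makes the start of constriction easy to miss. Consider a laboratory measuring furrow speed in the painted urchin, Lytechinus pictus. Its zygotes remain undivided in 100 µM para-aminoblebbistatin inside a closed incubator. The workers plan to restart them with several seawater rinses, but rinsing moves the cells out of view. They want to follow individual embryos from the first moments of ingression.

Light may restart these cells where they lie. In *Strongylocentrotus purpuratus*, strong white illumination can reverse the block while this nominally photostable drug remains in the dish. Constriction follows promptly, probably because ring proteins already wait at the equator. Rinsing risks losing those first moments.

Keep the main culture dark until solvent controls have divided. Settle a small sample on the stage and photograph it in dim light. Start recording, then aim four light guides from two fiber-optic illuminators at it, at maximum brightness, for 5–7 minutes. Measure equatorial diameter against time, and note separately which embryos furrow and which finish dividing. Shield the remaining culture and use it soon, because nuclear cycles continue during arrest.

This response is not established for *L. pictus*, and even in purple urchins the fraction that completes division is unknown. First try several exposure times alongside treated siblings kept dark at the same temperature, watching for lamp heating. Report the speeds as those of recovering embryos, since they may differ from normal cleavage.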